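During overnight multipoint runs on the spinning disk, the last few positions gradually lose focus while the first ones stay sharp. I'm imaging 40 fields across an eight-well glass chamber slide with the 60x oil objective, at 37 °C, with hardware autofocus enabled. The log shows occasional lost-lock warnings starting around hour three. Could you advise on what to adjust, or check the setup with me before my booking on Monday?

My best bet is that the immersion oil is running thin. Repeated travel across eight wells smears it along the glass, and the far positions can lose the continuous film that both imaging and autofocus need. Clean the underside, spread a thin layer of oil rated for 37 °C beneath all the wells you use, and put a fresh drop on the objective. Reduce stage speed to about a quarter and visit the fields in a snake pattern, avoiding a fast, long return jump. Using fewer, adjacent wells helps too.

Next most likely is tilt or thermal settling, which can push the distant wells beyond the autofocus capture range. Clamp the slide flat, check that the objective clears the holder at the end wells, and let everything warm for an hour with the slide mounted, after preheating the enclosure for several hours. Then save a separate Z and offset for each position. If the software allows, have it update Z after each successful lock, and add about a second of settling time after long moves.

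I can't check the microscope in person, but you or the facility staff can separate these causes with a spare slide containing medium. Run your 40 positions with no interval for as many cycles as you would normally complete in four hours. If lock fails early and fresh oil restores it, oil is the problem. If it survives that but fails after hours of elapsed time, suspect drift, particularly if refocusing alone restores it. Reversing the order is also informative, since failure in the same wells implicates the slide, holder or local oil coverage, while failure in whichever fields come last implicates the acquisition settings. Your existing log may already show Z creeping before each warning.

For Monday, add a few extra z-planes as insurance and check the run around hour three. If it still slips, a 40x air objective avoids oil altogether, provided you can spare some resolution and signal.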